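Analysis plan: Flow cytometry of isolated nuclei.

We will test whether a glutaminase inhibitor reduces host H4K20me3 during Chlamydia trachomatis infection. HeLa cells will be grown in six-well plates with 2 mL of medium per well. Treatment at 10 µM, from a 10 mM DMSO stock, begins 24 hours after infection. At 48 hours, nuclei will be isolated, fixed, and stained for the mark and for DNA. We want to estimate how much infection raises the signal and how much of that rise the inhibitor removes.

A quick comparison of wells given inhibitor or DMSO in fresh medium would understate the rise caused by infection. Refeeding at 24 hours itself partly suppresses later hypermethylation. The two arms would remain comparable, but both would share an unseen loss, whichever instrument read them.

1. We will keep the existing medium. The addition equals well volume × final concentration / (stock concentration − final concentration), or 2,000 × 10 / 9,990, about 2 µL.
2. We will mix this into roughly 100 µL drawn from the same well, return it, and rock the plate. Vehicle wells will receive DMSO identically.
3. Infected and mock cultures will each have four triplicate arms: inhibitor, vehicle, untouched, and fresh medium only. Volume, seeding density, and feeding times will stay constant between runs. If replacement proves necessary, both dosed arms will be refreshed and the untouched arm retained.
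4. We will gate single host nuclei, excluding bacterial material, which also takes up DNA stain. Because only some nuclei respond, each well will yield both an intensity distribution and the percentage exceeding twice the mean of its corresponding mock condition.
5. Analysis will begin by confirming hypermethylation in untouched infected cultures. These will be compared with the fresh-medium arm to estimate the feeding loss, and with vehicle to check that dosing spared the phenotype. Inhibitor will then be tested against vehicle.
6. Parallel wells will provide inclusion fluorescence. Methylation follows bacterial load, so a fall in both could reflect slower bacterial growth.

The feeding effect may come from restoring demethylase cofactors, but that mechanism is unproven. The advantage of dosing into existing medium is also an inference, which step 5 will check in our cultures.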